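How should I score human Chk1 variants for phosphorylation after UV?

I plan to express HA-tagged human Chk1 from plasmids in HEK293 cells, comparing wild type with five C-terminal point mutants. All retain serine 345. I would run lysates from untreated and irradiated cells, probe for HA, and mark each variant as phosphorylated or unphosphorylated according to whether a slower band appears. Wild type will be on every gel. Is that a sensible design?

**Best answer:** Accept any clear UV-induced shift, but give the other variants a second test. In fission yeast, multicopy Chk1-D469G is phosphorylated after UV yet shows no shift in whole-cell extract, even beside a wild type that shifts. The wild-type lane proves only that the wild-type response is detectable. Human Chk1 may or may not behave this way, so I would adapt the immunoprecipitation that uncovers the missed signal in yeast.

1. Prepare untreated and irradiated cells for each nonshifting variant, wild type and nonphosphorylatable S345A. The yeast dose is 100 J/m², but use one that gives a strong wild-type response in your line.
2. Lyse with phosphatase inhibitors. Plan enough dishes for 10 mg of protein per sample, far more than a lysate lane holds.
3. Rotate that protein with 100 µL of F7 anti-HA in 500 µL for one hour at 4°C.
4. Add 50 µL of protein A beads and rotate for another hour at 4°C.
5. Wash three times in lysis buffer, then boil for five minutes in 120 µL of 2× Laemmli buffer.
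6. Run two 55 µL portions on 8% gels and transfer them.
7. Probe one blot for HA with Y11 at 1:1000 and the other for phospho-S345. The yeast protocol uses SN252-1 at 1:1000. For your cells, choose an antibody validated against human phospho-S345 at its recommended dilution.

A reproducible, UV-induced phospho-S345 band that S345A lacks counts as phosphorylation, however faint. It tells you that the lysate blot missed something, without telling you why.

If a variant remains blank, look at the controls. Repeat the assay if Chk1 recovery was poor or either control failed. If recovery was comparable and wild type responded strongly, you have reached the limit of an assay that sees only one site, so write "no detectable S345 phosphorylation."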